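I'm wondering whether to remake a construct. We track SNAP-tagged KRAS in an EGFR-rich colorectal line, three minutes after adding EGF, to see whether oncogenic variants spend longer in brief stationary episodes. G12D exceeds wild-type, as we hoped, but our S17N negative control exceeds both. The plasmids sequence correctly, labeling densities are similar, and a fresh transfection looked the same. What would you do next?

Keep the construct, because this ordering can be real. KRAS becomes stationary when it binds any slow partner, including its activator. S17N binds exchange factor several times more tightly than wild-type does, and after EGF, SOS1 can spend about twice as much time trapped as BRAF. An inactive protein stuck on SOS1 can thus outscore an active one visiting effectors. Other groups' results vary, so establish whether that is happening in your line.

First, make serum-starved or EGFR-inhibited wild-type your low reference. Next, track SOS1 and BRAF at the same three-minute point, and compare their trapped fractions and zone-size distributions with those of your variants. S17N should resemble SOS1 in having slightly larger zones, whereas durations will tell you little.

Then image S17N with SOS1 in two colors, comparing area-normalized pair distances against an inert membrane protein, and measure GTP loading by pull-down. Colocalization with low loading supports unproductive upstream binding. Finally, deplete SOS1 and see whether S17N trapping falls before you state the cause.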